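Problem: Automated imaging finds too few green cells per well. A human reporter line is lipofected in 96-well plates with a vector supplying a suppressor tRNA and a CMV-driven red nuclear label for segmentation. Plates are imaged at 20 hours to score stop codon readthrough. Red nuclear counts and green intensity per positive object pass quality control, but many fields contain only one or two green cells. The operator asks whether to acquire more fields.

Intensity per positive object says nothing about cells that never turned on. A strong Pol II cassette can inhibit a Pol III gene on the same plasmid, in tandem or convergent orientation, reducing responders severalfold to below 2% while both quality checks pass. Extra fields would only measure that depressed fraction more precisely.

Deliver the nuclear label on another plasmid. Include wells with the original vector and with tRNA alone at equal copy numbers, then divide green cells by all live cells, identified with an independent stain. Evidence for this effect is narrow, so confirm that separation restores the fraction.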